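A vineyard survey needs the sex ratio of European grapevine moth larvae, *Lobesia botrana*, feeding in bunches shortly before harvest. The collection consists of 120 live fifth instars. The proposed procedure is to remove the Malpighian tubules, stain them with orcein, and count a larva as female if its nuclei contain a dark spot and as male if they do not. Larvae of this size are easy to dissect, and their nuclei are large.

Sex these larvae by looking for testes or ovaries during the dissection, or rear them and sex the pupae. The spot, called sex chromatin, consists of copies of the female's W chromosome, but it does not always grow with the nucleus. In *L. botrana* it is clear in third instars, tiny or absent in the highly polyploid nuclei of fifth instars, and fragmented in adults. The proposed procedure can therefore count females as males even when the staining is perfect.

If the survey must rely on staining, collect around the third instar. Fix the tubules briefly in Carnoy fixative, stain with 1.5% lactic acetic orcein, and examine many nuclei per larva beside independently sexed controls of that stage. A consistent body, however small, indicates a female. Absence indicates a male only where control females reliably show the body, and other negatives are undetermined.

With F females and U undetermined among N larvae, report a female fraction between F/N and (F+U)/N. The stage pattern rests on qualitative observations of a single stock, so there is no standard correction for missed females.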